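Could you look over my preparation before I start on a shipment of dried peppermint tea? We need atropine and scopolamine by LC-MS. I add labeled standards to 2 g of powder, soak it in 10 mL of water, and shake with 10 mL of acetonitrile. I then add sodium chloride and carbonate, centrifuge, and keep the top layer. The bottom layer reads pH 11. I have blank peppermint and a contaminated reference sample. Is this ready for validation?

Yes, go ahead with the soak as written. Water becomes a concern for these alkaloids in citrate-buffered QuEChERS, where the layers separate at about pH 5 to 5.5. Both compounds are then almost entirely charged and probably remain in the discarded water, so acetonitrile alone is the better starting point there.

Your layers separate at pH 11. The neutral fraction of a base is 1/(1 + 10^(pKa − pH)), which gives about 94% for atropine, with a pKa near 9.8, and practically 100% for scopolamine, near 7.6. Both can pass into the acetonitrile, while the water helps by swelling the leaf.

1. Hydrate, extract and separate as planned, confirming that the pH holds across samples.
2. Remove the upper layer promptly, because these esters hydrolyze on standing in alkali.
3. Spike blank peppermint before and after extraction, and divide the first raw area by the second for absolute recovery.
4. Compare the second with an equivalent solvent standard to assess suppression.
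5. Establish precision and quantification limits, then run your reference sample and the shipment.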